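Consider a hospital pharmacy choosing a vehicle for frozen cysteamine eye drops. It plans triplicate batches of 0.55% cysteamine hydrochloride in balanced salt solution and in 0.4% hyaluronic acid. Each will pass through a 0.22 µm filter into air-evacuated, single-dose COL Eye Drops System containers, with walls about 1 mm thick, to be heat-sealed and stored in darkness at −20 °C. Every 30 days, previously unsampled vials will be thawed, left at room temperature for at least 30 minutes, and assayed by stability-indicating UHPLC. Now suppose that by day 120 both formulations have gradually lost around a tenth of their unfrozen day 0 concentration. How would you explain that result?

Cysteamine is a thiol that oxidises readily to cystamine. At −20 °C the reaction slows but continues in concentrated, unfrozen pockets, supplied by dissolved oxygen and by oxygen permeating the plastic. Might freezing also crack the containers? We would expect that to produce leaks and erratic losses between vials, and plastic walls 1 mm thick, frozen and thawed only once, are unlikely to fail. A gradual decline in both formulations needs no such damage. We therefore attribute the loss to slow oxidation during storage, with neither vehicle offering a clear advantage. Against the usual 90% limit, both are reaching the end of their frozen shelf life at about 120 days.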